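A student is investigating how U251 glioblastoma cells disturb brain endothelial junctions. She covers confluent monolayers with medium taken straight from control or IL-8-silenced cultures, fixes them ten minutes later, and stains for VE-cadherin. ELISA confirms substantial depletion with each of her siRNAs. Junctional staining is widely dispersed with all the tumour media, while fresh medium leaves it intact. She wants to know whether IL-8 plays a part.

The usual reading is that equal disruption rules out IL-8, but this overlooks that both media may exceed the dose needed for maximal disruption.

**1. How could a good knockdown leave the images unchanged?**

A small fraction of a large excess can still saturate a response. Gro-α and VEGF may also cover for the missing IL-8.

**2. What should she do next?**

She should titrate control medium through full strength, 1:5, 1:20, 1:50 and 1:100, continuing until dispersal lessens. She then commits to a dilution giving clear but slightly submaximal dispersal, perhaps near 1:20, and repeats the comparison with every medium diluted equally in serum-free medium. Fixation should stay within 5–15 minutes, since junctions can largely recover by 30.

**3. What could she conclude if knockdown now protects the junctions?**

IL-8 contributes at that dilution, particularly if replenishing it to the diluted control concentration brings dispersal back. This would not prove that it is required in undiluted medium or a tumour, so she should present both comparisons.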